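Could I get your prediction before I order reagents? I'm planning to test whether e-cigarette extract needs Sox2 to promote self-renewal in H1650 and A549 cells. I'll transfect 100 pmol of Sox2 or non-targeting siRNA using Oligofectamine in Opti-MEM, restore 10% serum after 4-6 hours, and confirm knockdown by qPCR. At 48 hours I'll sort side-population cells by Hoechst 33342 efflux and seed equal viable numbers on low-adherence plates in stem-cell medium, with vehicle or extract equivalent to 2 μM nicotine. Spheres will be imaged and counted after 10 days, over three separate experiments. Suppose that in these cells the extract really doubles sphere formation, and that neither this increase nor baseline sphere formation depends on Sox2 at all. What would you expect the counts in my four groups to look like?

Your count reflects how many seeded cells survive and grow into spheres, so the question is whether anything besides Sox2 would separate the two siRNA arms.

Transfection stress could reduce sphere formation, as could Hoechst staining and sorting. However, the non-targeting cells receive the same lipid, RNA dose and handling, and you seed equal viable numbers after 48 hours. Any lingering damage should lower both arms together. It would hide the doubling only if it left almost no spheres, which is unlikely with this routine treatment.

Sequence-specific off-target effects are the part your control cannot match. Your 100 pmol is roughly 50 to 100 nM in 1 to 2 mL, enough for some. But to mimic Sox2 dependence, the duplex would have to substantially suppress something needed for sphere formation or the extract response. That is possible without being the expected outcome, and a second sequence would check it if you saw a drop.

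Under your assumptions, I would expect relative counts of about 1 for non-targeting siRNA with vehicle, 2 for non-targeting siRNA with extract, 1 for Sox2 siRNA with vehicle, and 2 for Sox2 siRNA with extract. For illustration, a baseline of 30 spheres would give roughly 30, 60, 30 and 60, even with good knockdown by qPCR. The two lines may have different baselines, but each should show that pattern, with no interaction between siRNA and extract. Nothing here should routinely create a false Sox2 requirement, so I would go ahead and order.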